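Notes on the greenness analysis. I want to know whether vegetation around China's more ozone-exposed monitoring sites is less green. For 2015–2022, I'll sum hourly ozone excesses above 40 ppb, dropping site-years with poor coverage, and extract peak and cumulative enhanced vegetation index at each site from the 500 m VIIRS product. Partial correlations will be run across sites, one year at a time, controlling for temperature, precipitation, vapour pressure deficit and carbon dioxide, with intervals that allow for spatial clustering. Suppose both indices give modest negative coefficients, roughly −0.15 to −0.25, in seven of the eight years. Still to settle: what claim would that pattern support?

A negative coefficient means that, within a given year, sites with more ozone have lower greenness than their climate and carbon dioxide would predict. Coefficients of −0.15 to −0.25 correspond to roughly 2–6% of the remaining variance, so the relationship is weak. Seven years out of eight shows that it persists, although these are largely the same sites each year and do not amount to eight independent tests.

Could relying on VIIRS alone produce the pattern? A calibration offset or scaling error shared by all sites would leave the correlations unchanged, and drift between years drops out because each year is analysed separately. Random retrieval noise would tend to weaken them. To create the result, an error would have to depress greenness specifically at high-ozone sites, year after year, after climate adjustment. Haze is the most plausible route, but the reflectances are atmospherically corrected and the index uses the blue band to limit residual aerosol effects. Errors in season dates could alter cumulative greenness, but would barely touch the peak, which gives the same answer. Sensor quirks might shift the coefficients a little, but are unlikely to explain their sign, and I don't need a second product to answer this question.

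The wording should match what I asked, which is whether the more exposed places are less green. The comparison does not separate ozone injury from other differences between those places, such as land cover. I'll report each year's coefficient with its spatially adjusted interval, including the year that disagrees.

Provided those intervals mostly exclude zero, the supported claim is that vegetation around China's more ozone-exposed monitoring sites had modestly lower peak and cumulative greenness in most years from 2015 to 2022, after accounting for temperature, precipitation, vapour pressure deficit and carbon dioxide.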